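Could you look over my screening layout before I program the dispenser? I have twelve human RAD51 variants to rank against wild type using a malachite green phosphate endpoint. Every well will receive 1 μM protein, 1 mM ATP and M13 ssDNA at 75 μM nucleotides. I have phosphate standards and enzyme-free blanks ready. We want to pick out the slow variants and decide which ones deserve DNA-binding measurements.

Replace the single DNA dose with eight per protein: 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides. Your planned 75 nucleotides per protomer probably lies well beyond the point where wild-type activity turns downward, so a nearly twofold defect could pass the screen unnoticed.

Rank the variants near 3 μM, the stoichiometric dose, once the plate confirms that wild type peaks there in your buffer. Send variants that peak at higher doses for concentration checks and binding assays. Weak binding is an unlikely explanation for those that peak lower at the same dose.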